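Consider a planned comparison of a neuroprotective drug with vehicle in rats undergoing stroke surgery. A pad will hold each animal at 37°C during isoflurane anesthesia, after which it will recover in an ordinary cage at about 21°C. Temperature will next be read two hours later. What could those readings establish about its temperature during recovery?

Temperature at two hours equals waking temperature, minus any fall, plus any rebound. A normal reading therefore shows only that the fall and rebound balance, leaving the minimum unknown. Hypertensive rats without stroke can fall 2–3°C within about an hour of waking in such cages, even on vehicle. Whether stroke changes this isn't established, so the risk stands and fever cannot be assumed to cancel it. Because cooling protects the brain, we must both limit the fall and observe it. Place each cage half over a 37°C mat for six hours, and measure core temperature from waking.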